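When an incidental trait raises a score, groups rich in that trait seem to have more of whatever is being measured.

In dopamine transporter imaging, scaling to a template leaves small-headed people with an oversized striatum. Sampling a fixed number of its brightest voxels then captures only the core, which exaggerates binding.

In diffusion MRI, the ALPS index is meant to reflect water movement alongside vessels. Nerve fibres crossing in the same direction add signal, so fibre layout can pass for better flow. Both scores partly measure anatomy.

Exercise.

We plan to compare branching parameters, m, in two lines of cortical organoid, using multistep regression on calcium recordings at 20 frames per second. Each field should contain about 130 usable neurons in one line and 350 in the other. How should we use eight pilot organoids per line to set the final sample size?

Solution. The lines supply unequal amounts of material to the score, so part of any gap may be artificial. Neuron yield acts like head size or crossing fibres. The sparser line may look less critical, giving a misleading effect size.

Summing a fixed subset of neurons into slow frames biases m downward, severely below roughly 100 cells in one model. Organoids need their own check.

Plot pilot estimates against random subset size. Blind to line, choose a common count on the plateau, provisionally at least 125, and average repeated draws per organoid. Calculate sample size from those values, allowing extra organoids for any that miss the count.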